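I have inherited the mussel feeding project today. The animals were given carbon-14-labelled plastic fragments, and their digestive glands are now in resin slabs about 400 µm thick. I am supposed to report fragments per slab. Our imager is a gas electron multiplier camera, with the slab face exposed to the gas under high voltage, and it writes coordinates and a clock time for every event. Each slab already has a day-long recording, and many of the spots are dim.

I should plot each spot's counts in about 25 equal time bins before calling it a fragment. These slabs are well over 100 µm, so surface air pockets could mimic dim fragments. Repositioning would just carry the pockets along, and spectra would not settle it. Carbon-14 gives a constant rate, so I will keep well-counted, steady spots. I will set aside those that grow for hours and then plateau, as pockets do, or die away, as dust and electronic discharges do. I am assuming our camera behaves like similar detectors, so I will also run an unlabelled slab.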